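To count the packets of transmitter a nerve releases, physiologists divide its full response by the size of a spontaneous blip, supposedly one packet. At hyperexcitable fly synapses, those blips probably contain several packets, so the answer comes out low. The packet size has to be measured separately, under conditions that make release rare.

The trap is a general one: what arrives as a single item may be a bundle that the measurement cannot undo.

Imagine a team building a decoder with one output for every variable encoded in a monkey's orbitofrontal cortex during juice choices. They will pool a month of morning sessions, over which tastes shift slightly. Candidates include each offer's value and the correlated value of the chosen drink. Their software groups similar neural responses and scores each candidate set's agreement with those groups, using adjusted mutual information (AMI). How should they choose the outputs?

This team also has to count items that may come bundled, and every unnoticed bundle shortens the tally. A group of responses corresponds to the blip, and the variables within it to the packets. Correlated variables produce similar responses, and changing tastes blur the boundaries, so separate groups probably fuse. The score also penalises additional variables. Simply picking the winner could leave real signals with no output.

The team cannot make variables appear one at a time, but it can borrow the idea of a separate measurement. Since the highest AMI gives a conservative count, they should get the number from regression, which fits responses individually, accepting variables while each explains at least another 5% of responses. AMI can then choose the best combination of that many outputs.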